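A parasitologist would naturally take an unmarked layer of host cells, a week after drug treatment, to mean dead parasites. But I read that Toxoplasma with faulty mitochondrial DNA repair can survive atovaquone while growing too slowly to clear visible patches. Those patches need about twelve days.

What I take from this is that a fixed endpoint measures speed along with capacity, and files the stragglers as zeros. Now for my cement.

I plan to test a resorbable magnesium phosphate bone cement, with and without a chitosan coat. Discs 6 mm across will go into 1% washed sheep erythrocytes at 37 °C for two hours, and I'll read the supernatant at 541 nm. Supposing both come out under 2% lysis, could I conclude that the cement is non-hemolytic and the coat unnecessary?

My clear supernatant would be their unmarked cell layer. The cement will still be exchanging ions when I stop, so any gradual injury would go uncounted, and I might drop a coating that protects.

That is only a suspicion for this cement. But reactive silicate scaffolds can be indistinguishable at one hour and cause substantial, very unequal lysis after a day, probably through their continued effect on the medium. I could claim only "no hemolysis detected at two hours".

One part doesn't transfer. The untreated parasite controls are stopped early to stay countable, whereas mine must age alongside the samples, since red cells leak by themselves. I'll set up separate triplicates for 1 and 24 hours, with saline, water-lysed and cell-free cement tubes for each. If the overnight saline tubes lyse appreciably, I'll repeat with fresher blood. The 24-hour comparison will decide whether the coat matters.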